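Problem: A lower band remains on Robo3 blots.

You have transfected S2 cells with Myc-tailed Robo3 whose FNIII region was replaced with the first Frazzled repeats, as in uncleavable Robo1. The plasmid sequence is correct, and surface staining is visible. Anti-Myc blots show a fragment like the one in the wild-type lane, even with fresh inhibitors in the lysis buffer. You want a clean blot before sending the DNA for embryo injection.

Likely cause: This replacement does not block Robo3 cleavage in cultured cells, for reasons still unknown. It also eliminates detectable binding to RPTP69d, which normally elevates surface Robo3. Visible staining can conceal that second defect.

Remedy: Redesign around Robo3's own cleavage region.

1. Tag both ends of wild type, blot cells and medium, and map the cut by mass spectrometry of the new terminus.
2. Introduce several small local changes, retaining native FNIII domains where possible and treating membrane-proximal residues cautiously.
3. At matched expression, select for less ectodomain in the medium and a lower Myc fragment / (fragment + uncut receptor).
4. Confirm that RPTP69d and Slit still co-precipitate. Reuse your chimera as the negative control for RPTP69d.
5. Verify that RPTP69d coexpression increases biotinylated surface receptor relative to input as it does for wild type.
6. Inject only fully passing constructs, then reassess cleavage in neural tissue.

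Caution: These steps have not yet supplied a validated uncleavable Robo3. The evidence covers one chimera, so swaps with other boundaries may work if they pass the same tests.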